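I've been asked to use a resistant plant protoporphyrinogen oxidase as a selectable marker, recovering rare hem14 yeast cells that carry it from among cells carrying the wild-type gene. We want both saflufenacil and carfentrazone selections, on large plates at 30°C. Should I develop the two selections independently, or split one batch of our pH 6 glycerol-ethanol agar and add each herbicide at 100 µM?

Splitting a batch commits two different agents to one environment, and an agent away from its best conditions can lose its edge. I'm reminded of cool-adapted fat cells, whose extra respiratory capacity shows at 31°C but can vanish at the standard 37°C, for unknown reasons.

Here saflufenacil would be the loser, since it inhibits yeast poorly at pH 6. Sensitive cells could form colonies and bury the ones I want.

So I'll develop them independently, choosing pH and dose for each and expecting hundreds of times the enzyme IC50. I'll start saflufenacil at 500 µM and pH 3, and carfentrazone, which acid weakens, at 100 µM and pH 6. I'll try twofold steps at both pH values, and trust colonies only on plates that suppress wild type while letting the marked strain grow.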